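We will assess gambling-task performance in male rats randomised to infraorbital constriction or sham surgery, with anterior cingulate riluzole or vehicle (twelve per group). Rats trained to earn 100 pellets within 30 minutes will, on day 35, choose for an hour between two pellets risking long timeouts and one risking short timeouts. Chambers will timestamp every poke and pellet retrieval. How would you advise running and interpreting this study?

The chambers record where and when a rat pokes. Total earnings reflect appetite and movement as well as judgement, so a sore face or a sedating effect of riluzole could reduce them with decision-making intact. The proportion of advantageous choices is much better protected, because a rat that works more slowly still reveals which option it prefers. Slowing would have to leave too few trials to learn the contingencies. Rats able to earn 100 pellets in 30 minutes should sample both options many times in an hour, even with timeouts and moderate slowing, and the timestamps will expose any that do not.

If injury affected only movement or motivation, the records would show fewer pokes and slower retrieval, but similar preference after the same number of trials. Altered decision-making would instead appear as prompt responding and collection with persistent choice of the costly option. Trial totals alone cannot separate these, since poor choices themselves use up the hour in timeouts.

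The study can run as planned. Confirm that the one-pellet option pays more over time, counterbalance its side, and keep food restriction and infusion timing constant. Verify facial hypersensitivity near day 35, separately from the session. Use percentage of advantageous choices as the primary outcome, in ten-minute bins and over the final twenty minutes, with retrieval latency and response rate outside timeouts alongside. Lower late preference in injured vehicle rats with preserved latencies supports impaired decision-making. A surgery-by-drug interaction in which riluzole narrows that deficit supports rescue, whether through pain relief or a more direct effect on choice.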